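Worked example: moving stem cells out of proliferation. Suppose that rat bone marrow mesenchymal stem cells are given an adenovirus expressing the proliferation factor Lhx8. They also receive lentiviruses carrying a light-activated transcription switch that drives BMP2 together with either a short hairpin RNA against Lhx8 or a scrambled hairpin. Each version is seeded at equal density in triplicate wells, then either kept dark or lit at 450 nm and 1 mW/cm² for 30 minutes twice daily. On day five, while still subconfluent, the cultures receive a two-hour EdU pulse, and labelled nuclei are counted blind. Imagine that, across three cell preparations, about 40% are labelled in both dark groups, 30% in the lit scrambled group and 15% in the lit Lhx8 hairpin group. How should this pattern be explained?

EdU labelling was established in actively dividing cells, and relies on nucleoside uptake, thymidine kinase activity and ready access to the label. Subconfluent rat marrow stromal cells meet these conditions, as the 40% labelling in darkness shows. Contact inhibition is therefore an unlikely explanation, and the matching dark groups argue against appreciable hairpin leakage or differences in vector burden.

Optogenetic switching further assumes that the cells and medium tolerate the light. Blue light can excite flavins and generate oxidants, but each exposure here delivers only 1.8 J/cm², with many hours for recovery and negligible heating. That is a mild dose for unpigmented cells, and is unlikely to remove a quarter of the S-phase fraction. A small contribution to the fall from 40% to 30% remains possible, and lit cells lacking the switch would measure it. Light alone cannot explain the further fall to 15%, because both lit groups receive the same exposure.

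The likeliest explanation is that the switch works as designed. In darkness, Lhx8 sustains proliferation in both versions. Illumination induces BMP2, which modestly slows cycling, plausibly by encouraging differentiation. When the Lhx8 hairpin is also induced, the proliferative drive is withdrawn and the labelled fraction halves again. The comparison of 30% with 15% is the firmest result, showing the effect of targeting Lhx8 during BMP2 induction. Whether the cells have also become osteogenic would require differentiation markers.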